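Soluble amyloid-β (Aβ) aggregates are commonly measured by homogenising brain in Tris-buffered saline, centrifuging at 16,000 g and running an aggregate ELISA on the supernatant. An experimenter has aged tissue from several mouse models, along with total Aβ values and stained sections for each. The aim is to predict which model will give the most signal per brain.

The telling detail is the modest spin, which leaves large aggregates suspended.

Divide the tissue's aggregates into small species S, diffuse deposits D and dense cores K, each expressed per volume of homogenate. Total aggregated Aβ is S + D + K.

Homogenisation disperses some fraction f of D into slowly settling fragments. Cores mostly pellet, so the supernatant concentration is roughly C16 = S + fD. Spinning at 100,000 g removes the fragments, leaving roughly C100 = S.

K can dominate the total while contributing to neither reading. Rapid aggregation into loose deposits can lower S and raise D, placing one model first in C16 and last in C100.

Subtracting and dividing gives the sedimentable share, 1 − C100/C16. Measure it by respinning part of each supernatant at 100,000 g and assaying both parts in dilution series.

Thus, favour diffuse deposits for signal at 16,000 g, and rank afresh for 100,000 g. Compare candidates by supernatant volume times the dilution factor reaching your target. Release from plaques remains a plausible, unproven explanation, so let those measurements decide.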